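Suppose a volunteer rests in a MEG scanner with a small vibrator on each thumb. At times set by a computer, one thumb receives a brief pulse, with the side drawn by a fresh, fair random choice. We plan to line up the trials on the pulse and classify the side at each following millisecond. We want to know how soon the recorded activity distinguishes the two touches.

Start with how trials acquire their labels and time origins. Let X(t) be the signal and C the side, coded as +1 or −1.

If an event occurs only when a slowly wandering state occupies one of two extremes, C depends on that state at time zero. Aligning to the event then separates the classes at earlier times too, even in a random walk unable to forecast the next outcome. This is the difficulty with self-timed actions.

Here the computer supplies both time and label. As a simple model, write X(t) = N(t) + C·r(t), where N is all activity unrelated to side and r is the side-specific response, which is zero before the pulse. Randomization makes C independent of N, so

E[X(t) | C = +1] − E[X(t) | C = −1] = 2r(t).

The background cancels however slowly it fluctuates. Any reliable separation must follow from the touch.

The usual analysis therefore applies. Align to the pulse, train at each latency, test on held-out trials, and compare with permuted labels, correcting for the number of latencies. Report the first reliable time as the onset of detectable information about the touched side.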